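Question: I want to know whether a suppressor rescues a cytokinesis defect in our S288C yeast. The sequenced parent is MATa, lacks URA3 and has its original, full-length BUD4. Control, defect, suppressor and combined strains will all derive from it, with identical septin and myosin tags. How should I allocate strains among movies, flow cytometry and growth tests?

Best answer: When several assays feed one conclusion, ask whether any requires altering the stock, because the alteration can change the biology too. That happens in W303, whose truncated Bud4 is often repaired to stabilize split septin rings for filming. Under DMA2 overexpression, hyperactive Tem1 then still clears septins but no longer restores division by cytometry, so the imaging strain misrepresents its parent.

That error needs two BUD4 alleles, with one standing in for the other. Your parent already makes the whole protein. There is nothing to repair, and the cells you film have the same allele as the background you want to describe.

Use the same four strains for everything. Film septin clearance and ring constriction, follow DNA content after G1 release, spot serial dilutions, and report which steps are rescued in S288C.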